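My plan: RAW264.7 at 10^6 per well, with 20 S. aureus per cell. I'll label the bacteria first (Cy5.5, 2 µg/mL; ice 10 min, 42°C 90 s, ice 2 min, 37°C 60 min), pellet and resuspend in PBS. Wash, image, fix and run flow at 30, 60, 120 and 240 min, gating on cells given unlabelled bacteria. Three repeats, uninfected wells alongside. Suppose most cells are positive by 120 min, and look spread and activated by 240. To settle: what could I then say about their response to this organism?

Let's imagine our conclusion turns out wrong despite clean controls, and work backwards. Could we have changed the bacteria so much that the macrophages responded to something unrepresentative? Labelling would have to substantially alter the lipoproteins, peptidoglycan and teichoic acids they recognise. Ninety seconds at 42°C is mild for S. aureus, an hour of recovery follows, and the dye is dilute, so that is unlikely. We also already have wells given unlabelled bacteria, and similar spreading there would answer the point.

Next we go back from the fluorescence. Our gate can't tell dye in bacteria from dye that was carried over or leaked. If pelleting leaves a few percent of the liquid and we dilute about tenfold into the well, we carry over roughly a few nanograms per millilitre. That could add a dim background, but is unlikely to outweigh the concentrated label from twenty bacteria per cell. Our images should show coccus-sized spots, and if they show diffuse staining instead, we should add washes and test the bacterial supernatant alone.

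Finally, a bacterium stuck to the outside also makes a cell positive. That can matter at 30 minutes, but for it to overturn the reading at 120, these capable phagocytes would have to hold bacteria for up to two hours while swallowing hardly any. That is improbable, although an exact internalised fraction would need an inside/outside stain.

So, with punctate signal and uninfected cells that remain rounder, we can say that most RAW264.7 cells bind and very likely engulf this S. aureus strain within two hours at this dose, and develop a morphology consistent with activation by four. We can reasonably attribute that response to the organism. Claims about killing, cytokine output or polarisation would need their own measurements.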